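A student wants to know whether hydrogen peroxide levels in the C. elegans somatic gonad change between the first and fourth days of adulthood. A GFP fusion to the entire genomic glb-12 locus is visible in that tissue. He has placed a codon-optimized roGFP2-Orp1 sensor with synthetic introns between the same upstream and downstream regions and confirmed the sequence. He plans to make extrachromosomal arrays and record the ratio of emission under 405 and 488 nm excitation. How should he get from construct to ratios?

Work backward from the measurement. Each channel records sensor fluorescence plus background, so without sensor in the gonad, the ratio describes only background. Sensor production depends in turn on the regulatory DNA in the array.

The GFP fusion supplied both flanks and native introns. Replacing the gene body kept only the flanks, and for glb-12 these drive somatic gonad expression only when the native introns are also present. Synthetic introns help expression generally but do not supply that tissue specificity. A correct construct can thus yield marker-positive worms with nothing to measure.

Now consider how arrays form. Injected molecules become joined together, so an intron delivered separately can end up near the promoter, where its enhancers presumably act. The introns can therefore go into the needle without any recloning.

1. Amplify three short products from genomic DNA, one spanning intron 1, one spanning introns 2 and 3, and one spanning intron 4. Purify them.
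2. Prepare the sensor cassette as a linear PCR product, the form with which this approach is known to work.
3. Combine the cassette at 50 ng/µL, each intron product at 2–6 ng/µL, and myo-2p::mCherry at 2.5 ng/µL. If adding carrier, count the fragments toward total DNA.
4. Inject and establish several lines. Make comparison lines without the fragments.
5. Image at least ten animals from several lines, alongside the comparison lines and the genomic fusion. Score the somatic gonad itself, since signal elsewhere does not show success.
6. At both ages, calculate background-subtracted ratios only from animals with clear gonad expression, because arrays are mosaic.
7. Add the fragments to any later construct that has these flanks and lacks the native introns.

Neither the responsible intron nor the mechanism is established, and the improvement has not been quantified. That is why all three products go in and why step 5 is needed. A later single-copy version would need the introns inside the inserted construct.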